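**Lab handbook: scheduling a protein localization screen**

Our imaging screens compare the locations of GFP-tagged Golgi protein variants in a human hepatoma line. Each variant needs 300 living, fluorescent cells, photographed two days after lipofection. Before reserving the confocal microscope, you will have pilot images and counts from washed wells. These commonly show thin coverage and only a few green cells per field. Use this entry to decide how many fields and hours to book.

Most people start by dividing 300 by the green cells per field. That can build avoidable losses into the booking, because lipofection may drive many cells into caspase-dependent apoptosis even with serum present.

1. Confirm that the screen concerns no caspase-dependent process, since the treatment below would disrupt it.
2. Repeat the pilot with 100 µM Q-VD-OPh, given 20 minutes before the complexes. This pan-caspase inhibitor can keep more cells alive and increase the proportion that express.
3. Keep it in every medium until imaging at 48 hours, so that protection continues after delivery.
4. Run triplicates with matched DMSO and untransfected controls, and also try 10 and 30 µM. Few lines have been examined, and the best dose is unknown.
5. In parallel wells, measure dye exclusion and GFP after combining loose and attached cells, because washing discards the dead.
6. Check a variant of known location, because rescued cells may remain stressed.
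7. Using the lowest fully effective dose, or none if nothing helps, divide 300 by live green cells per field. Multiply by time per field and the number of variants to set the booking.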